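If a protein floats with membranes in a centrifuge, must it be bound to them? Treat the casein-packed organelles of a mammary gland with alkaline carbonate, and some soluble milk protein still travels with the membranes, possibly clumped or trapped in vesicles. A seemingly rigorous method overstates association because it cannot separate a component from a passenger.

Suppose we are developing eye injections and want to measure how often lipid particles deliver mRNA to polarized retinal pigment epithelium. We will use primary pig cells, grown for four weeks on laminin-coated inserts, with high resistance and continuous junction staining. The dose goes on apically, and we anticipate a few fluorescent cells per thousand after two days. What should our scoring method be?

We too could mistake a passenger for a component. Our structure is the cell sheet, and our leftover milk protein would be any unpolarized cell riding on it. Good junctions reassure us much as harsh carbonate reassures the biochemist, but they say nothing about what lies above them. Whether these eye cultures carry such riders needs checking. If they do, counting all positives, or just the top layer, could credit the particles with entering a sheet they never entered.

The biochemist can extract passengers with a better buffer. We should keep ours in place, because they may be former members, expelled after delivery. Fix on the membrane, stain nuclei, junctions and outlines, and mount with a spacer. Collect full-height confocal stacks at 1 µm or finer, and use XZ and YZ views to record each positive as integrated, overlying or ambiguous. Report these separately, and withhold the word "artifact" until unexposed inserts, earlier fixations and apical washes have been examined for signs of extrusion.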